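Antibody-coated beads, used to hold extracellular vesicles while an electric pulse drives RNA into them, collect some of that RNA themselves. Part of it survives washing and nuclease, so unpulsed samples look loaded too. Covering the beads with carrier RNA beforehand lowers this background. A solid brought in merely as a handle can have binding sites of its own.

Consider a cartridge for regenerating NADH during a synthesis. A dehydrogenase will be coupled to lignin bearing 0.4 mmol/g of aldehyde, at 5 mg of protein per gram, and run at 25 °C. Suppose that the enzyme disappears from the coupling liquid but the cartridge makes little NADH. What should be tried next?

Here too, a dissolved molecule meets a large surface that is expected to bind only at designated points. Many feeble contacts elsewhere can together rival the intended attachment. Lignin corresponds to the beads, and enzyme to the stray RNA, so disappearance from the liquid overstates useful coupling. Blaming excessive bonding would suggest removing aldehydes, which is likely to make matters worse.

Unlike stray RNA, the adsorbed enzyme is the product, and must keep working. Sparse aldehydes can sharply reduce its activity on lignin, probably because exposed hydrophobic backbone does more harm than extra bonds. Try about 1.5 mmol/g at unchanged loading and contact time. Also offer enzyme to carrier already reduced with borohydride, where substantial uptake reveals adsorption.

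If activity remains poor, cover the surface first. Incubate the carrier overnight in 10 mg/mL polyethyleneimine at pH 10, reduce and wash. Bind enzyme for one hour in 10 mM phosphate at pH 8. Attachment is now ionic, so confirm that activity persists over repeated runs.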